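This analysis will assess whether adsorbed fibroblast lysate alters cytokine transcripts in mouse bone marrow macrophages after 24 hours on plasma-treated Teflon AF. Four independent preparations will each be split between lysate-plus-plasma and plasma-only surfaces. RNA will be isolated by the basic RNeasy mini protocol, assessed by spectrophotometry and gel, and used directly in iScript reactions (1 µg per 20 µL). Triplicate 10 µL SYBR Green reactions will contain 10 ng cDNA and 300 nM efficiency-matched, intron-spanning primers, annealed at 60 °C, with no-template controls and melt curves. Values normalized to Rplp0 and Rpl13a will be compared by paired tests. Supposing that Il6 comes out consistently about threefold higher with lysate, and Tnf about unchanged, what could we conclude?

We start with what SYBR Green sees, which is any double-stranded product. Without a DNase step, some genomic DNA will accompany our RNA, and no-template controls cannot reveal it. But our primers span introns, so genomic Il6 and Tnf should either fail to amplify or give longer products that would generally show in the melt curves.

Our references deserve a second look, because ribosomal protein genes have processed pseudogenes that can yield the same product as cDNA. Suppose, generously, that DNA makes up 5% of our 10 ng input. That is roughly 170 haploid genomes, giving perhaps hundreds to a few thousand pseudogene templates, against roughly hundreds of thousands of reference cDNA copies. We get an error around a percent, whereas we would need a threefold distortion. A normalization error would also move Tnf along with Il6. A reaction without reverse transcriptase could document this, but is unlikely to alter our reading.

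Could we be measuring RNA from the fibroblast lysate itself? It would have to adsorb and survive a day among plasma and lysate RNases, then contribute twice as much Il6 message as all the living macrophages. That is implausible for a thin adsorbed layer. If the macrophages were not responding, we would therefore expect both cytokine ratios to sit near one, rather than a selective shift of about 1.6 cycles recurring across four preparations.

We can conclude that adsorbed lysate raises macrophage Il6 mRNA about threefold relative to plasma alone at 24 hours, with no evident difference in Tnf mRNA at that time. This is a statement about transcript abundance at one time point. Tnf often peaks within a few hours and subsides, so an earlier response remains possible, and secreted cytokine would need its own measurement.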